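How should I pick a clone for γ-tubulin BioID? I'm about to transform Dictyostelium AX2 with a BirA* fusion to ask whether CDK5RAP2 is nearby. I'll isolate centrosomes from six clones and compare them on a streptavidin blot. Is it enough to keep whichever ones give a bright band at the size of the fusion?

No, that could make you throw out working clones. In isolated Dictyostelium centrosomes, this fusion stays faint while labeling CDK5RAP2 strongly. Brightness need not track distance from the ligase, even for the protein carrying it.

The same trap catches people who start from tagged CDK5RAP2. They see little γ-tubulin signal, and making γ-tubulin the bait is what brings out the pairing.

Check centrosomal localization by microscopy, identify the bands with antibodies, and include a ligase-only lane. Keep clones that localize correctly and label neighbors above that control, even if their own band is weak.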